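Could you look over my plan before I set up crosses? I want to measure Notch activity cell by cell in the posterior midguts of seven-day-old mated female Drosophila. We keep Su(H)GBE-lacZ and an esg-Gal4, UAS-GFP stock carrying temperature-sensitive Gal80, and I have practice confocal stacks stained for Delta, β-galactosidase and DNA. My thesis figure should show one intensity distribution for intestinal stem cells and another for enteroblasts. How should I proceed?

Most people would start with the Su(H)GBE-lacZ on the shelf and raise the exposure for dim cells. That reporter labels enteroblasts but misses the low Notch activity of stem cells, so your stem cell distribution would mostly be noise. More exposure is unlikely to help.

1. Obtain E(spl)mβ-lacZ, which is strong in enteroblasts and weak but generally detectable in stem cells. This choice matters most. If nobody can send it, validate an mα or m3 readout. Avoid m8, which also oscillates independently of Notch.
2. Prepare reporter flies, reporter-free flies, and reporter flies with Notch RNAi under your esg driver. Raise them at 18°C, then move all adults to 29°C for up to a week. Match age and reporter dosage.
3. Stain as before. Score small Delta-positive cells as stem cells and their GFP-positive, Delta-negative neighbours as enteroblasts. Both express this reporter, so β-galactosidase positivity cannot assign identity.
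4. On pilot guts, find settings that separate stem cells from reporter-free background. Add a lower, cross-calibrated exposure if enteroblasts saturate.
5. Measure each cell's mean inside an eroded three-dimensional mask, then subtract the median of matching reporter-free cells.
6. Plot continuous values beside the controls, since an enteroblast threshold would discard the stem cell signal.
7. Confirm that enteroblasts are much brighter and that Notch RNAi brings stem cells close to background. Knockdown also produces stem-like clusters and removes bright enteroblasts, so rule out spillover by checking that normal stem cells without a bright neighbour carry signal.

In your legend, explain that stable β-galactosidase reflects accumulated transcription. The evidence for this reporter is qualitative, so validate the quantification on your own images and avoid quoting an activity ratio between the cell types.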